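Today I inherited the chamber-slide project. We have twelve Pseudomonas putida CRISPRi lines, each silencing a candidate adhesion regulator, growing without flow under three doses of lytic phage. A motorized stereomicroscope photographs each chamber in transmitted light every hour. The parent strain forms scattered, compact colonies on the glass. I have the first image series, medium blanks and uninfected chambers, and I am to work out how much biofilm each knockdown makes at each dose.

What catches my attention is that lines which may lack matrix are sitting in lysing cultures. Such cells can gather into large aggregates that need no matrix, perhaps pushed together by released polymers, while the parent forms none. These block light under a stereomicroscope just as biofilm does. A generous threshold could therefore make my most defective knockdown look normal, and neither blanks nor uninfected chambers would warn me.

Above all, I need a run that includes a strain deleted for essential matrix synthesis genes, imaged throughout at every dose, including zero. Silencing a regulator will not do, and redundant matrices may require several deletions. Whatever that strain forms is what I must exclude.

I will invert the frames, normalize local contrast, apply a Gaussian blur and one fixed threshold, and median-filter the masks. Then I will compare connected objects in infected null chambers with parental colonies over time. If the aggregates are larger, I will set a maximum area that rejects them but keeps mature colonies, and apply it to all lines and doses. Biomass will be the summed inverted intensity in the remaining mask, with aggregates reported separately.

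Before fixing the settings, I will check chambers I did not tune on. The infected null should read near zero, merged parental colonies and tiny knockdown colonies should remain, and nearby cutoffs should give the same conclusions. A matrix stain must also support the ranking, since my filter cannot prove a defect by itself.

If sizes overlap or growth becomes confluent, I will rely on matrix labeling. For very large true communities, I would also drop local normalization, fit a Gaussian mixture to the intensities, subtract the lowest component mean and use a fixed threshold. Support for this filter is narrow, so my null chambers will decide whether I use it.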